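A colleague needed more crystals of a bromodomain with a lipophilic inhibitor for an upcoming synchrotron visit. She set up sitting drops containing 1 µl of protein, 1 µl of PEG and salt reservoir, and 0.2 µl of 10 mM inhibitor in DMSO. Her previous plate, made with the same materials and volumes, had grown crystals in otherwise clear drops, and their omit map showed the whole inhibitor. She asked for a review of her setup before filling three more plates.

Keep the DMSO stock and fill the remaining plates the same way. A lipophilic inhibitor calls for a different vehicle when it falls out of solution on entering the drop and the resulting precipitate interferes with crystallization. Her earlier plate shows that this is not happening, since the drops stayed clear and the crystals contained the inhibitor. Moving to a surfactant mixture would disturb a working condition with no fault to correct. She should harvest as usual and inspect the ligand density in each new data set.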